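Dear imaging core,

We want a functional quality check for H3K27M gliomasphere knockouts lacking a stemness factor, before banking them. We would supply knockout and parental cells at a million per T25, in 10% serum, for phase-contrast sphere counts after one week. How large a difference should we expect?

Dear colleagues,

You would be judging capacity from one early look, when a delayed response and an absent one are indistinguishable. Electrophysiologists meet this in thick, cool spinal slices, where sensitive neurons seem resistant after brief exposure to a channel blocker, probably partly because it penetrates slowly.

Here the parental cells are the latecomers. They initially flatten just as knockouts do, so expect a modest difference at best, which could lead you to reject good stocks.

Please book weekly imaging through the die-off, and return floating cells at feeds. We will count re-emerged spheres at weeks four to five, when the genotypes can separate sharply, provided your parental line regrows. When verifying protein loss, sample spheres and adherent cells separately, because adherent parental cells can silence the factor too.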